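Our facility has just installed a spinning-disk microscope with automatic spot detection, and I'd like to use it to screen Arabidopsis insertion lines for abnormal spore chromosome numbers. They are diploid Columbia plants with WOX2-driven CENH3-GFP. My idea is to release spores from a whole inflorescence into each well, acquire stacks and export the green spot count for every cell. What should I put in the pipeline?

Your pipeline needs a developmental filter ahead of spot detection. A whole inflorescence supplies meiocytes, tetrads and young spores whose autofluorescent dot will be detected as a centromere on this instrument too. That dot fades at the mid-uninucleate stage, and genuine WOX2-driven labeling arrives only at late uninucleate. Unfiltered counts would largely reflect each well's age mixture.

Begin by loading individual buds in size order from nontransgenic and normal reporter plants. Hold acquisition and detection settings constant, and identify where the nontransgenic spot disappears and nuclear reporter spots resolve. Success differs between labs, so inspect this calibration by eye.

Load buds of that stage for the screen. Accept large, vacuolate cells with one decondensed nucleus, rejecting mitotic doublets and later pollen. Never filter on spot number itself. Capture the full nuclear depth for at least 100 accepted cells in each of three replicates, and flag unusually bright spots as possible mergers.

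Judge each histogram against the normal line. Counts above five suggest gains, while apparent losses need meiosis II spreads and tetrad micronucleus checks.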